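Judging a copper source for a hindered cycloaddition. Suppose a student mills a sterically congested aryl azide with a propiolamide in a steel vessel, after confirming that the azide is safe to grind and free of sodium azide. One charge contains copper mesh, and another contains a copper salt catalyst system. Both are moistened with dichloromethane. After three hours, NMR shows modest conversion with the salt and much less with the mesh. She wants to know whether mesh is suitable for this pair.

The customary approach is to rank catalysts from one short run, which here confuses poorly activated mesh with unsuitable mesh. Because copper metal reaches Cu(I) by oxidation, chemists tend to leave out reductants. Nevertheless, sodium ascorbate can increase the early yield about threefold, and several more hours can turn a poor reaction into a useful one. The mechanism remains uncertain.

A fair test uses alkyne, azide and sodium ascorbate in a 1:1.5:1 molar ratio, with acid-rinsed, dried mesh at eight times the alkyne's mass. Dichloromethane is added at 0.23 µL per milligram of total solids. The mixture is milled at 30 Hz beside an ascorbate-free control, and conversion is measured against an internal NMR standard at 3, 6 and 8 h, or longer if still rising. Visible etching suggests activation.

Copper sources must be compared at equal times, since beating a three-hour salt reaction after eight hours does not show greater speed. Few substrates have been examined, and unhindered partners or copper vessels may need neither adjustment.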